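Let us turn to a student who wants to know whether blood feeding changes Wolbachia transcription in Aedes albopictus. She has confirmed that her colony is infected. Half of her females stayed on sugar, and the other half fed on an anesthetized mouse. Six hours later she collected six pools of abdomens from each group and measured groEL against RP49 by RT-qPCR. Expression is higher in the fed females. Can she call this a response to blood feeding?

Before you answer, ask what the mosquitoes swallowed. Artificial meals often contain heat-inactivated serum, and heating disables blood components that would otherwise stay active in the midgut for hours. That can alter host expression and hide a Wolbachia response, so such experiments need a matched unheated group before they can speak for blood.

But these females bit a living mouse. Nothing was heated, and her two groups already answer her question. She should calculate 2^−ΔCt, where ΔCt is groEL Ct minus RP49 Ct, and report the fed versus sugar difference with its confidence interval.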